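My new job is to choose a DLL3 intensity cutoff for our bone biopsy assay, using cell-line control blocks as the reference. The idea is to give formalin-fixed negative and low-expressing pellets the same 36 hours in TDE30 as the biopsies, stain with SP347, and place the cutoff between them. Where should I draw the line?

Both reference points could move. That long in TDE30 dims true staining in cell blocks, and it can give negative cells false membranous signal, though only unquantified A549 evidence supports this. I would rather use Kristensen solution (equal parts 8 N formic acid and 1 N sodium formate), which causes no detectable loss in such blocks. I will halve both controls, decalcify one half of each for our maximum time, and compare staining with the untreated halves. I will set a cutoff only if the negative stays blank and the low-positive holds its intensity.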